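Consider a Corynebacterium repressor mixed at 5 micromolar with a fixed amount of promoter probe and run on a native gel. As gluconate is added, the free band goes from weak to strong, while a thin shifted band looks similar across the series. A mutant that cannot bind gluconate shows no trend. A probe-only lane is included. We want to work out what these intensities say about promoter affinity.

The shifted band stays constant, although release should deplete it. Relative to the probe-only total, free probe F, soluble complex C, smear S and well or missing material A sum to 1. Therefore ΔF = −ΔC − ΔS − ΔA. With C and S steady, ΔF = −ΔA, which points to prevented precipitation. That also requires gluconate binding, so the mutant cannot exclude it. Since Kd describes soluble species, titrate in cleared solution under conditions where little pellets. Claim release only if gluconate raises Kd clearly beyond replicate uncertainty and a nonbinding analogue's effect.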